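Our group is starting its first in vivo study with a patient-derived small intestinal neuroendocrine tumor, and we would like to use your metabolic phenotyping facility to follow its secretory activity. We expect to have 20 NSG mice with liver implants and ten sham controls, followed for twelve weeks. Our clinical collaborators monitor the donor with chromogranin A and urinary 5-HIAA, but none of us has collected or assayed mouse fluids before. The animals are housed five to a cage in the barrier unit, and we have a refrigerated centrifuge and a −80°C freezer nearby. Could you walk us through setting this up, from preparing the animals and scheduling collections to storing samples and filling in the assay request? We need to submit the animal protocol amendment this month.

I would follow plasma human chromogranin A (CgA) and whole-blood serotonin, with spot urine serotonin and 5-HIAA as secondary measures. Human CgA is specific to the graft, whereas urinary 5-HIAA can stay near control levels in mice with secreting liver tumors. Urinary serotonin may rise even when 5-HIAA and peripheral blood serotonin do not, but this varies between models, so check it in yours. Spot collection also keeps your NSG mice in the barrier and out of metabolic cages.

1. Include repeated saphenous bleeds, brief separation for urine collection, optional 24-hour metabolic cage collections, liver imaging and terminal cardiac puncture in the amendment. Define endpoints for weight loss, diarrhea, abdominal distension and labored breathing.

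2. Ear-tag the mice, accustom them to handling for a week, and arrange bleeding training. Keep their cage groups and diet constant, without fasting.

3. Collect before implantation and every two weeks afterward, at the same time of day, alternating tumor and sham animals.

4. Take urine first, by holding the mouse over Parafilm or placing it in a sterile empty cage. Aim for 50 µL, chill and spin it, and reserve some for creatinine. Acidify the rest to about pH 3 with acetic acid, recording the added volume.

5. Collect 100 µL of blood into EDTA, comfortably within the usual limit of 10% of blood volume per fortnight. Reserve 20 µL whole, with ascorbic acid at about 0.1%, because platelets carry nearly all the serotonin. Spin the rest at 2,000 g for ten minutes at 4°C to get roughly 35 µL of plasma.

6. Freeze single-use aliquots at −80°C within an hour, protected from light, and transfer them on dry ice.

7. Request a human-specific CgA ELISA, serotonin (blood and urine) and 5-HIAA by LC-MS/MS, and urine creatinine, so you can compare log(analyte/creatinine) with shams. List animal ID, group, date, matrix, volume and additives for all 210 collections, and declare the human-derived material.

Confirm assay volumes and preservatives with us before baseline. Pilot the assays on controls and any mice already carrying this tumor, and if plasma is too limited for duplicates, test dilution or take larger monthly bleeds. If neither urine marker separates the groups in spot samples, try 24-hour collections.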